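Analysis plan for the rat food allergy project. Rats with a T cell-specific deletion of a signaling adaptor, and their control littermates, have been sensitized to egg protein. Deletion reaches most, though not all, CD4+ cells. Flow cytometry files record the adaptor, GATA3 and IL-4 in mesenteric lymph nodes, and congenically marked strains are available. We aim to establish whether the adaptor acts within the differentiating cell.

Th2 differentiation feeds on IL-4 from the responding cells, so an intact minority can fail along with a deleted majority. Matching phenotypes will therefore not count against an intrinsic role. We will first compare undeleted cells with littermate cells to detect shared failure. Our conclusion will rest on chimeras given equal amounts of distinguishable mutant and wild-type marrow. After reconstitution and sensitization, we will compare donor GATA3+ IL-4+ frequencies by paired test, excluding host cells. A mutant deficit beside vigorous wild-type responses will indicate an intrinsic requirement. If both respond weakly, we will repeat with less mutant marrow.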